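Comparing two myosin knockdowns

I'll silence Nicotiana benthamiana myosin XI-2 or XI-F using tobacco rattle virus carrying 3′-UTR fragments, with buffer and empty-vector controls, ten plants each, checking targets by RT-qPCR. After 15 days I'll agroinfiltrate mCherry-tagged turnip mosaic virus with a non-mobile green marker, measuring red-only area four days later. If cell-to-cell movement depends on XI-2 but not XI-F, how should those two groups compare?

The XI-2-silenced plants should have clearly smaller red-only areas, while the XI-F-silenced plants should resemble the empty-vector controls. Expect reduced spread rather than a complete block, because silencing leaves some myosin behind.

The green marker stays in cells that received the construct from Agrobacterium, so those cells appear both red and green. Red-only cells have acquired virus from their neighbours, making that area a measure of cell-to-cell movement. Fifteen days allows silencing to establish, and four more allows the virus to move beyond the initial cells.

Tobacco rattle virus could itself influence a second infection, but both knockdown groups and the empty-vector group carry it, so it would not explain a reduction specific to XI-2. The buffer group shows the size of any such effect. The 3′-UTR fragments favour specific silencing because these regions differ more between myosins than the coding sequences do. With RT-qPCR confirming both knockdowns, normal spread in XI-F plants alongside restricted spread in XI-2 plants would fit your hypothesis.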